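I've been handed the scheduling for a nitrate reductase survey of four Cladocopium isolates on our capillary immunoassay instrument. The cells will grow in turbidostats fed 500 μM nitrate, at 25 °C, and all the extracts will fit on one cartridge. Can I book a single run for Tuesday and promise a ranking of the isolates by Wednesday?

Variation between runs would be the standard objection, but one cartridge holds everything.

The timetable does take for granted that continuous use of an enzyme keeps it measurable. Cells in a steady state may get by on a trace, though that is only a proposed explanation. Turbidostats maintain just such a state, so I could spend the booking ranking four noise traces, and the next week troubleshooting a healthy instrument.

On westerns, Symbiodinium and Breviolum can show almost no nitrate reductase while living on abundant nitrate. I don't know whether that extends to this genus and detector, but flat traces wouldn't establish instrument failure or absent assimilation.

I'll book a pilot first, allowing four days without nitrogen for three cultures per isolate. On the following morning they'll get 500 μM nitrate, light and no ammonium, with harvests at zero, three and six hours to run beside replete samples. Once I have timings that give a repeatable rise, I'll schedule the survey and describe it as a ranking of induced abundance.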